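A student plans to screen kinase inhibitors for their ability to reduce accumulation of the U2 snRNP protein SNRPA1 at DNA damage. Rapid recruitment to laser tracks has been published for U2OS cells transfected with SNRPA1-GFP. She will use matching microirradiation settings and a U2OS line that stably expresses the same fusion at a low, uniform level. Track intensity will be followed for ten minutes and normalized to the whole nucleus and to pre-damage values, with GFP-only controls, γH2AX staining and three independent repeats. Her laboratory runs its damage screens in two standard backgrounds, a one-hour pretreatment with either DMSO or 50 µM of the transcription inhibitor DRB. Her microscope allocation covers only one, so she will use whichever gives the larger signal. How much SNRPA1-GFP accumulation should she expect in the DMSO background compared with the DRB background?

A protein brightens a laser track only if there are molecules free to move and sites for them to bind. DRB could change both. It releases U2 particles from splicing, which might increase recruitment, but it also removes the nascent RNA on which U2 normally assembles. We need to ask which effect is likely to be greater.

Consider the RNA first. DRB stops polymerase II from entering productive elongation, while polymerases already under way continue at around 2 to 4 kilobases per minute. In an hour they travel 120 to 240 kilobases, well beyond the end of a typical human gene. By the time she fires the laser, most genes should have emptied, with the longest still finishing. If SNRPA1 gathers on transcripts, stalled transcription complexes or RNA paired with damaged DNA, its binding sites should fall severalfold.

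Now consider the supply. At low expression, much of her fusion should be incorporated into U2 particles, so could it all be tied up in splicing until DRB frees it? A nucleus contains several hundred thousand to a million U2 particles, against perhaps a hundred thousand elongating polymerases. With several introns per transcript, splicing could occupy much of that supply, so we cannot assume a large free pool. Why, then, did the published cells show a stripe? They were transfected, and transfection often makes more protein than its partners can absorb. That surplus may be what moved to the damage, and her low-expressing line would largely lack it. Normalizing to the nucleus cannot make occupied molecules move.

This changes the comparison. In DMSO, binding sites may be plentiful with almost nothing free to fill them. If the free share starts small, DRB could multiply it many times as spliceosomes finish and find few new introns. The loss of nascent RNA would outweigh that only if recruitment depends heavily on it, which nothing here establishes, and breaks offer other things to bind, including ADP-ribose polymers.

She therefore risks little or no accumulation in DMSO and is more likely to see a usable stripe in DRB, though we cannot give a ratio. She should plan on DRB, comparing a few cells in each background before committing the inhibitors.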